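A genome annotator would naturally assume that a standard repeat-finding pipeline finds the repeats. Its searches, however, are designed for dispersed elements and short repeating units. Long tandem arrays can escape both, leaving a believable total that is far too low.

A veterinary laboratory may place similar trust in universal influenza typing primers. These were tested chiefly on avian viruses, and often fail on strongly positive European pig samples, probably through sequence mismatch. In each case, success with one variety conceals poor coverage of another.

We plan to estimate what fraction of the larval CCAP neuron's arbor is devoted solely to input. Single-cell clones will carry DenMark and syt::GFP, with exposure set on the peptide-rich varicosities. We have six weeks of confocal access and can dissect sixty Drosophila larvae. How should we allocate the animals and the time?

This estimate also trusts one detector to find every variety, and replication cannot recover what it consistently omits. Dense-core peptide vesicles correspond to the dispersed repeats and avian viruses, and small clear vesicles to the arrays and pig viruses. Sixty identical preparations would give a precise but inflated input-only fraction.

In these neurons syt::GFP probably marks chiefly the peptide pool. DenMark-rich arbors with little signal can still make output synapses, regardless of how bright the varicosities are. Unlike primer fit, reporter coverage can't be checked by aligning sequences, so budget for checking it in tissue.

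1. Divide the first batch between syt::GFP and nsyb::GFP, with DenMark and peptide staining in both.
2. Score regions with DenMark and nsyb::GFP but no peptide as provisionally mixed. Disregard faint continuous label along primary neurites.
3. Count a region as input-only only when both reporters and peptide are absent.
4. Reserve larvae and time for serial-section immunogold electron microscopy of disputed regions, requiring clustered clear vesicles or a dense bar opposite a postsynaptic thickening.
5. Spend the remaining animals replicating the full marker comparison.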